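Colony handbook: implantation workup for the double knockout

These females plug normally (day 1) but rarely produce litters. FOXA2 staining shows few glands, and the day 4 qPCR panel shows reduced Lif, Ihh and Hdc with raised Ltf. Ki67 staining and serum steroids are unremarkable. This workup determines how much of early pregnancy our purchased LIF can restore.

1. Repeat the panel on day 5 against day 4 controls, because weak progesterone responses may only delay receptivity. Evidence for this covers one line.
2. Inject 50 µg LIF intraperitoneally once markers match, because routine day 4 dosing can precede readiness. Without recovery, waiting probably will not help.
3. Score blue bands the next day, including vehicle-treated mutants, because some implant unaided.
4. If decidua are poor, test longer priming through diapause. Ovariectomize both genotypes on day 4, give 2 mg progesterone daily from day 5, add 25 ng estradiol and LIF on day 9, and examine days 11 and 13.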